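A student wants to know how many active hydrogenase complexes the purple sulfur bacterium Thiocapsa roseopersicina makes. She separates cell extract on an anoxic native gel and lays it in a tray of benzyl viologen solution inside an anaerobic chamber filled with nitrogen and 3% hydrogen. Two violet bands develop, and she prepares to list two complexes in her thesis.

**Why might her list be incomplete?**
Chamber gas supplies roughly thirtyfold less dissolved hydrogen than pure H2 does. Complexes tolerate this shortage unequally, so even a major one can remain invisible.

**How should she stain instead?**
She should seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and maintain that atmosphere until no new bands appear.

**Is chamber staining still useful?**
Yes, as a comparison. A duplicate matched for load, dye and time shows whether any of her forms need high hydrogen.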